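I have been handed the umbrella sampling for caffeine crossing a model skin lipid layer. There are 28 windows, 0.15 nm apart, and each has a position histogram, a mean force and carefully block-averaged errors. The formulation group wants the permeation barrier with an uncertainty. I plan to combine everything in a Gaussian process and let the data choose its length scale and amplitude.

My first instinct is to enter those block errors as the noise. But they describe only sampling, and my squared-exponential kernel will not match this profile exactly. If I leave no room for that mismatch, the length scale ℓ can shrink to chase residuals, spoiling the barrier.

So I need two more unknowns, σf for all histogram free energies and σd for all mean forces. With K the joint value and derivative covariance, I will use C = K + blockdiag(σf²I, σd²I).

The window offsets drop out through P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H marks each histogram value's window and is zero for forces. For observations y, my target is ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus log priors, using broad normals on the log parameters. I will sample both noises, ℓ and the amplitude together, then average the profiles.

I expect noise above the block errors. This has had little testing across systems, so I will check that ℓ is not far below 0.15 nm and compare well-sampled regions with a weighted histogram profile.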